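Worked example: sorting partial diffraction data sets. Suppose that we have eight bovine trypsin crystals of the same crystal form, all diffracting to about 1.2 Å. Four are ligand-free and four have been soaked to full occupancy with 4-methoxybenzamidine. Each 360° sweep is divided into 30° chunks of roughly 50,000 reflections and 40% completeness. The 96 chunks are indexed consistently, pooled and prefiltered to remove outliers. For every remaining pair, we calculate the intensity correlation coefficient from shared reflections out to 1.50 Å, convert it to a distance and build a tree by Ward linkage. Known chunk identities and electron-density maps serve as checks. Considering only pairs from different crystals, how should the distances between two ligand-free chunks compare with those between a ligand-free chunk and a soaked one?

Every reflection intensity depends on the electron density of the whole unit cell. Binding 4-methoxybenzamidine adds eleven non-hydrogen atoms, displaces water from the specificity pocket and slightly adjusts nearby residues. Against roughly 1,600 protein atoms this is a small change, but it alters intensities reproducibly. Two ligand-free chunks differ through measurement error and ordinary crystal-to-crystal variation, whereas a mixed pair has the ligand's contribution as well.

At 40% completeness, two chunks will typically share thousands of reflections, although the number varies with orientation. With strong diffraction and outliers removed, that is enough to resolve a small drop in correlation.

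Could stopping at 1.50 Å discard the distinguishing signal? It would have to lie mainly between 1.50 and 1.2 Å. However, a fully occupied, ordered ligand contributes throughout the low and middle resolution ranges, and its density is readily visible even at 2 Å. The omitted shells hold the weakest, noisiest measurements, so this cutoff keeps the information that we need.

The distances between two ligand-free chunks should therefore be generally smaller than those between a ligand-free chunk and a soaked one. Both kinds of pair will have high correlations, and individual distances may overlap, but Ward linkage draws on many pairs and should separate ligand-free and soaked branches. Maps from the merged branches should show inhibitor density in the pocket only for the soaked group.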